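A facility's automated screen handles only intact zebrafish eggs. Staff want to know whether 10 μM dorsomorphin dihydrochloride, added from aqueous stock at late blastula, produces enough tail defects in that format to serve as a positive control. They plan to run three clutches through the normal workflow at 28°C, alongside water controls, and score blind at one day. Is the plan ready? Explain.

Model answer: The compound must cross an envelope, and poor passage can make an active substance seem ineffective. Likewise, a dietary fatty acid can fail to rescue deficient nematodes when its methyl ester works, possibly through better uptake.

Chorions reportedly reduce this salt's effect greatly, probably by impeding entry, so a study of BMP's role should remove them first. But the error arises only when a weak response is read as a property of the cells. The facility is asking how the treatment performs on intact eggs. A weak response, whatever its cause, would correctly disqualify it as their control.

The plan is ready. Run it at 10 μM with chorions on, and judge the candidate against the water controls.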